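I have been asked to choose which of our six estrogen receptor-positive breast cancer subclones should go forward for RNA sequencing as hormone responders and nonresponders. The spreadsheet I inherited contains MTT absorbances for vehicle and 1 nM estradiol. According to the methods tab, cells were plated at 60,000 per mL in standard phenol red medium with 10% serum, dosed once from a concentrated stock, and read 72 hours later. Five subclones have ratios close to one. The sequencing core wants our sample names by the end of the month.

I cannot label nonresponders yet. These crowded cultures spent three days conditioning their medium, which can mask estradiol stimulation even when background estrogen is far from saturating. We might end up sequencing false negatives. I will replate every subclone near 10,000 cells/mL, swap out all the medium when treatment begins, and renew medium and hormone together daily, handling vehicle identically. Adding more hormone or volume would remove nothing. Since subclones benefit unequally, I will classify each from its new (treated − blank)/(vehicle − blank) ratio, confirmed by counting cells.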